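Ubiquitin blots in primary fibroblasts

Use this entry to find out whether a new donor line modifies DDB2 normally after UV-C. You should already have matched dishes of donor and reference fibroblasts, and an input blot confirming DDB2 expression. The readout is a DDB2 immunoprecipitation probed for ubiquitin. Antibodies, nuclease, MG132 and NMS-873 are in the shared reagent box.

1. Omit inhibitor pretreatment. Either drug can make a normal line look defective, probably by exhausting free ubiquitin before irradiation.
2. Denature 15 minutes after 30 J/m² UV-C, then digest with nuclease. This captures early, chromatin-bound conjugates.
3. Score ubiquitin per recovered DDB2 against unirradiated vehicle. Chromatin retention is no substitute, because p97 inhibition can raise it while lowering modification.
4. Before adopting either drug, test it against vehicle in reference cells, with and without UV. Findings elsewhere are mixed, so establish whether suppression outweighs trapping in ours.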